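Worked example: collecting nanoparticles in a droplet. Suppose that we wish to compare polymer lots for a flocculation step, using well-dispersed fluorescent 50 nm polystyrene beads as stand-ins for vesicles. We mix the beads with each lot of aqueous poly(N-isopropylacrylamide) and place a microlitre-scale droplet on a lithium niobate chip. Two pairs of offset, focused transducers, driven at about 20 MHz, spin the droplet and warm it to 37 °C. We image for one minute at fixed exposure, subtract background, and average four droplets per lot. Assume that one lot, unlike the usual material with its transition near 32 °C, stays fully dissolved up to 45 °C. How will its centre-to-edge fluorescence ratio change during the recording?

We expect little change, because at 37 °C this lot never collapses and so forms no flocs to carry the beads inward. Could the sound and swirling flow concentrate the beads unaided? They can gather micrometre-sized particles, but radiation force scales with volume whereas drag scales with radius. A 50 nm bead therefore drifts roughly ten thousand times more slowly than a 5 µm floc, covering perhaps micrometres to tens of micrometres in a minute, within a droplet millimetres wide. Such small beads essentially follow the circulating liquid, which keeps them mixed. The first expectation holds: the ratio stays close to its starting value, and no bright central spot develops.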